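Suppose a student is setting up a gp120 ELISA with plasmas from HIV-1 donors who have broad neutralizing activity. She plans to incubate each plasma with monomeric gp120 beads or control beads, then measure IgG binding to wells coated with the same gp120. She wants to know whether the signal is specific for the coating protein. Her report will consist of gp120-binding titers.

**1. When does gp120 adsorption give a misleading answer about broad plasmas?**

It can mislead when a small loss of neutralization is used to exclude the V3-glycan/N332 supersite. Some N332-dependent broad plasmas go on neutralizing well after their ELISA-detectable gp120 antibodies have been removed. The extent of this varies among laboratories, so anyone mapping neutralization should examine it in their own material. They would compare single and double glycan knockouts with matched wild-type pseudoviruses in more than three backgrounds, regardless of depletion.

**2. Does that concern affect this student's experiment?**

It does not, because she is reporting only binding titers. She adsorbs with gp120 and then measures binding to that same protein, so the control addresses exactly the claim she will make. Any neutralizing antibodies that stay in the liquid without binding gp120 have no bearing on that claim. She is drawing no conclusion about which site the plasma neutralizes through, and knockout viruses would tell her nothing about the specificity of her ELISA.

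**3. How should she run and interpret the control?**

She should split each plasma into two equal aliquots, adding gp120 beads to one and the same quantity of control beads to the other. Dilution, incubation time and temperature should match. After removing the beads, she should titrate both supernatants on one plate beside untreated plasma, with blocked, uncoated wells and HIV-negative plasma to establish background. If binding remains, she can repeat the adsorption on both aliquots with fresh beads, in case the first batch was saturated.

A signal that falls to background with gp120 beads and survives the control beads is specific for the gp120 preparation. A similar fall with both points to nonspecific loss. She should go ahead with the ordinary bead control and report titers for the plasmas that pass it.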